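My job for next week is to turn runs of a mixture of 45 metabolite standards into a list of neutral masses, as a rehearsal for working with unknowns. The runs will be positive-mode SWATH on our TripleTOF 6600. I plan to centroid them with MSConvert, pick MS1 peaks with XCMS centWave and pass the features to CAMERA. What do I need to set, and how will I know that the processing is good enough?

Counting [M+H]+ hits would fool me. The default `prefilter = c(3, 100)` spares most of them but removes about 70% of their adducts and fragments. CAMERA needs those companions, so half or more of my detected standards would get no neutral mass. I'll set `prefilter = c(0, 0)`, which should give about nine in ten a companion. I'll also lower the `groupCorr` correlation cutoff to keep related ions together, though its best value is unsettled. My test will be whether the standards keep the companions in their raw spectra and get correct masses.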